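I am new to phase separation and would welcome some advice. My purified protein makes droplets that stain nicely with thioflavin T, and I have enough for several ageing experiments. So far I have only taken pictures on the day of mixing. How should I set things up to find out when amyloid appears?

Base your timing on the fluorescence of whole wells. Your droplets already glow, and they could look just as bright and round after fibrils form, so watching them might give you a false negative.

Read a sealed plate at steady temperature every 15 minutes, starting at mixing, and subtract a dye-only blank. If you get a sustained rise, let it level off and report the time taken to cover half the distance from starting signal to plateau. Finally, check fresh and aged samples by electron microscopy for newly formed, unbranched fibrils.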